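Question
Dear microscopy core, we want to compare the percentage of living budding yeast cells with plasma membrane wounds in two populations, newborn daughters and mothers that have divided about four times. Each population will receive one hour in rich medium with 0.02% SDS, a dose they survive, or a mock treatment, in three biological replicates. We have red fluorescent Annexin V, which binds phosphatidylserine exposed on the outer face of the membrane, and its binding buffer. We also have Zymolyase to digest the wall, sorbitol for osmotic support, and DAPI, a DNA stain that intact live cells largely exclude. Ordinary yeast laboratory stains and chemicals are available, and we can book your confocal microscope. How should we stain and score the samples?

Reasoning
Your reagents suggest digesting the wall, adding Annexin V and counting red, DAPI-negative cells, so let us see whether that would compare the ages fairly. Dead cells can bind Annexin internally, but DAPI should remove them. Digestion can itself injure membranes, but sorbitol and identically digested mocks for each age largely address that.

A less tractable difference is that mothers carry about four bud scars, whereas newborns have only a birth scar. We know these as sites where the wall and membrane were remodeled during division. They might retain exposed phosphatidylserine or trap the probe, producing red spots without any fresh wound. That is a risk we cannot confirm in advance, but it would follow your comparison exactly.

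Would subtracting the mock solve it? Not if you score whole cells as positive or negative. A mother already positive at a scar cannot become more positive when wounded, so raw counts could exaggerate her damage while subtraction could hide it. You therefore need to see where each spot lies.

Calcofluor would show the scars, but it shares DAPI's channel and could complicate the viability call. Green fluorescent wheat germ agglutinin avoids that overlap. Either requires some wall to remain, which argues against making complete spheroplasts. Wound repair can also deposit chitin, so only recognizable rings should count as bud scars.

We recommend washing out the SDS, labeling with green wheat germ agglutinin, and digesting briefly in sorbitol. Set the digestion time on a small trial at both ages, so that Annexin gains access while the rings stay in place. Then stain with Annexin V and DAPI in calcium-containing binding buffer with sorbitol, and promptly collect whole-cell confocal stacks without fixation.

Score a living cell as wounded when it excludes DAPI and has a distinct peripheral Annexin spot away from bud scars, the birth scar and the neck. Tally spots at those division sites separately, since SDS could injure them too. We are reasonably confident that the fairest comparison is the percentage with spots elsewhere, set against the matching mock in each biological replicate.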